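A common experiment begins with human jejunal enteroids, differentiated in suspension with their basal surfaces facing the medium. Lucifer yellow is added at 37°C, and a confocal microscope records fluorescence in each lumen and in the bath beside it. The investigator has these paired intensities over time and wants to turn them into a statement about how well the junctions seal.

Consider how dye reaches the lumen. Diffusion alone would make brightness a measure of leakage. However, apical pumps, probably BCRP, can also carry it inward. For luminal concentration L and bath concentration B, a simple balance is

dL/dt = P − k(L − B),

where P is pumping per luminal volume and k is the leak rate constant. If intensity tracks concentration, the lumen-to-bath ratio settles at R = 1 + P/(kB). Tight junctions therefore give bright lumens, while large leaks drive R toward one.

The test follows from this. Preload with 100 µM dye at 37°C until the signal plateaus, trying 30 minutes first. Call that time zero and follow R(t)/R(0) for 90 minutes in calcium-containing medium. Then raise k by adding EDTA in excess of the divalent cations, and image 30 minutes later. Intact enteroids load, hold and then dim. Those that never load could have either low P or high k.

Evidence for this pumping is limited and laboratories disagree, so confirm accumulation in your cultures and test whether the BCRP inhibitor Ko143 reduces it.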